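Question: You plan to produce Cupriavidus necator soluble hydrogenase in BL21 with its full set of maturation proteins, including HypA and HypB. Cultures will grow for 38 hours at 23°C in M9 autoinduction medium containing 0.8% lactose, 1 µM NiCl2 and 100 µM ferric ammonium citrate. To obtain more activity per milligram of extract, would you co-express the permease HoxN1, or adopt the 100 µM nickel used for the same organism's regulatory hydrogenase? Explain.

Model answer: The second option carries a supplement level from one expression system into another. What is added to a medium is only indirectly related to what ends up in an enzyme, so an increase that helps one system can be useless or harmful in its neighbour.

Here the borrowed level comes from the regulatory hydrogenase, which under IPTG induction can gain activity up to 100 µM, even with a permease. The soluble enzyme in M9 autoinduction behaves differently, and nobody knows why. With HypA and HypB present, 1 µM suffices even without a permease, while 25–100 µM leaves activity unchanged or lower. Extra nickel partly compensates when those insertion proteins are missing, but this strain has them.

I would therefore co-express HoxN1 and start at 1 µM. This should raise activity two- to threefold, a benefit that more nickel does not reproduce. I would not combine the options, because high nickel in the permease strain impairs both activity and growth.

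Since laboratories report different optima, I would confirm the dose in the finished strain. I would grow triplicates at 0, 0.3, 1, 5, 25, 100 and 500 µM, measure growth and specific activity, and keep the smallest dose that reaches the maximum.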